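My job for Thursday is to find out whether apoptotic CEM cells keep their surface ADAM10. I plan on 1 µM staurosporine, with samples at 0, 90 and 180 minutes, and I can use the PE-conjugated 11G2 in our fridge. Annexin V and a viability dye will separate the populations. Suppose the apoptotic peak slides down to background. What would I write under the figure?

I could write only "loss of 11G2 staining." That is expected in these cells, alongside increased CD43 shedding by ADAM10, and this clone cannot tell concealed protein from missing protein. I therefore need duplicate unfixed tubes with a knockout-validated antibody binding extracellularly, outside the disintegrin domain. I'll compute each antibody's apoptotic-to-live ratio, subtracting each population's own background first. A fall confined to 11G2 would favor concealment and make the other antibody my candidate replacement. If both fall, I'll sort intact cells, biotinylate their surfaces and blot the captured ADAM10 before writing "protein loss."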